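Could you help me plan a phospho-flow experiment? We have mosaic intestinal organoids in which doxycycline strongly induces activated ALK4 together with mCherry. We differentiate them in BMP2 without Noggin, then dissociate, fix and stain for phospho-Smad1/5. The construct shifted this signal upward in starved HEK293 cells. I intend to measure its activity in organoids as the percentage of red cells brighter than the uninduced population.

Measure shifts in both directions, with and without BMP, and include an arm with extra type II receptor. Your proposed gate would score suppression as inactivity. ALK4 shares ActRIIA and ActRIIB with the BMP receptors, so it may take away more signal than it makes. Starved cells have too little baseline to reveal this.

1. Check which type II receptors your organoids express. Suppression is more likely if shared ones are scarce and ALK4's preferred substrates, Smad2/3, are plentiful.

2. Separate loss from gain, which matters most. Run BMP2 cultures to reveal loss and Noggin cultures without BMP2 to estimate direct output. In each tube, subtract the median signal of mCherry-negative cells from that of comparable red cells. The negative cells in BMP2 also verify staining. Include BMPR1A knockdown as a reference for loss.

3. Co-express ActRIIA with activated ALK4, and run ActRIIA alone. If the partner is limiting, expect the pair to restore signal or overshoot, beyond any effect of ActRIIA alone.

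4. Deplete Smad2/3 with and without induction. A rise that needs both depletion and ALK4 suggests that these substrates were blocking direct Smad1/5 phosphorylation. Use knockdown or protein nulls, because missense proteins may still compete.

5. Repeat that combination while knocking down the endogenous BMP type I receptors. Signal that persists supports direct phosphorylation by ALK4.

6. Remove endogenous ALK4 from ordinary organoids before claiming that it normally restrains BMP signaling. Overexpression cannot establish that.

7. Repeat the main comparison at lower doxycycline and at each differentiation stage you care about. Weak expression should suppress less.

The evidence for this kind of suppression is limited and qualitative, so let step 2 decide whether it occurs in organoids. Even a successful step 3 leaves sequestration an inference, since extra ActRIIA could boost ALK4's own output.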